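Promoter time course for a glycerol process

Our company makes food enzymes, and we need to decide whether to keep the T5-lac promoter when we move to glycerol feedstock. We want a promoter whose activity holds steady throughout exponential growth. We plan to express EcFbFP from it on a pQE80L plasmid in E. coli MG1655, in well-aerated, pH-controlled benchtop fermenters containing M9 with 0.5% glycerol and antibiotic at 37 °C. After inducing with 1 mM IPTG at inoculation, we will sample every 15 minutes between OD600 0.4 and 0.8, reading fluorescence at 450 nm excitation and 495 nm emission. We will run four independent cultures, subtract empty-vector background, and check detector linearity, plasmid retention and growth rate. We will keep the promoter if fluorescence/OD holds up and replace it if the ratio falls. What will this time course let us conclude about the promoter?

EcFbFP only fluoresces once it has folded and bound FMN, which the cell has to supply. Your cultures can therefore contain loaded protein, empty protein and aggregates, and the reading reports essentially just the first. With a strong promoter fully induced on a multicopy plasmid, and no riboflavin in M9, there is a real risk that synthesis outruns flavin supply or folding. Fluorescence/OD could then fall while transcription holds steady, and you would discard a good promoter over a limitation your food enzyme may not share.

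Several other explanations for a fall are well covered. Your retention check should reveal plasmid-free cells, and 1 mM IPTG on glycerol should leave few cells uninduced. Oxygen and acidity are unlikely problems in controlled fermenters, especially as this reporter needs no oxygen to mature. Detector saturation is checked too. However, the empty vector makes no flavin-binding reporter, so subtracting its background cannot tell you how much dark protein has accumulated.

A flat ratio is also less reassuring than it looks. OD600 0.4 to 0.8 is one doubling, and much of the signal will come from protein made since inoculation. For a stable reporter at steady state, even an abrupt halving of synthesis at OD 0.4 would lower the ratio by only a quarter by the end. You can account for that lag using your growth rates, but if FMN is limiting, the calculated rate would follow flavin supply and could hide a weakening promoter.

So the time course will tell you whether fluorescent reporter per unit biomass holds up over that doubling. I cannot say whether flavin will actually run short, but I am confident that the ratio alone cannot justify your keep-or-replace rule.

Run the four cultures, but base the decision on reporter mRNA measured by RT-qPCR at several points from early to late exponential growth. The transcript turns over in minutes and needs no cofactor, so it follows current promoter activity much more closely. Remove plasmid DNA thoroughly, and normalise to references that are stable across those points. If the transcript holds steady, keep T5-lac even if fluorescence/OD falls.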